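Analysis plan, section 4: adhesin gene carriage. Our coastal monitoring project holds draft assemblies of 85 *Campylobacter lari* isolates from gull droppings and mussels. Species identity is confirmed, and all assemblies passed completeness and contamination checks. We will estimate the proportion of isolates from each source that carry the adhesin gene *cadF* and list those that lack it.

No isolate will be scored negative on a database screen alone, because the stored reference may come from another species and be too divergent to match. ABRicate with VFDB at 80% identity and 60% coverage can miss *ail* in every *Yersinia enterocolitica* carrier while detecting other virulence genes and *Y. pseudotuberculosis ail*. Divergence is the likely, untested cause. Whether *cadF* is affected here is unknown, so we will check.

1. We will record which species supplied the installed *cadF* reference.
2. We will screen a known *cadF*-positive *C. lari* genome with identical settings. If it gives no hit, all negatives will be treated as uninformative. A *C. jejuni* control cannot substitute.
3. We will annotate the assemblies with Bakta and align candidates to *C. lari cadF*, using cutoffs that accept known copies and exclude related membrane proteins.
4. We will re-examine negatives whose sequence type also includes carriers.

Carriage will remain "undetermined" until the search is validated. Final proportions will be accompanied by methods, database version, thresholds and control results.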